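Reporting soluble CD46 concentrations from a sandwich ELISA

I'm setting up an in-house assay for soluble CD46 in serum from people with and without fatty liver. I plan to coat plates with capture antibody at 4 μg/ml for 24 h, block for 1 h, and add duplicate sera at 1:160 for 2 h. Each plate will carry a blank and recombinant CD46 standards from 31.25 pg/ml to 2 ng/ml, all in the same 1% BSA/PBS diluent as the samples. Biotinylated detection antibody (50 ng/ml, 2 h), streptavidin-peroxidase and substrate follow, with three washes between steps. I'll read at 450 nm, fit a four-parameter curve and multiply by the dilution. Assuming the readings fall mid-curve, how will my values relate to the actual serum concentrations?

Your calibration uses purified protein in clean buffer, so it relies on the samples behaving much like that buffer. Neat serum wouldn't, but at 1:160 each well holds about 0.6% serum. That adds roughly 0.4 mg/ml protein to the 10 mg/ml BSA already present, and dilutes lipids and bilirubin just as far. CD46's ligands C3b and C4b bind it weakly and are unlikely to compete with the antibodies at this dilution. Washing before detection removes most remaining serum, so extra lipid in the fatty liver group should matter little.

Heterophilic antibodies or rheumatoid factor could bridge your two antibodies. To distort a mid-curve reading, though, they would have to mimic a sizeable share of a few hundred pg/ml after dilution. That could happen in an occasional serum, but is unlikely to shift a whole group.

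Your dilution-corrected values should therefore be close to the actual serum concentrations, within ordinary ELISA error of roughly 10 to 20%, and expressed relative to your recombinant standard. A reading of 250 pg/ml corresponds to 40 ng/ml, and your curve spans 5 to 320 ng/ml in serum. A dilution series and spike recovery on a pool from each group would document this, but the plan is sound as written.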